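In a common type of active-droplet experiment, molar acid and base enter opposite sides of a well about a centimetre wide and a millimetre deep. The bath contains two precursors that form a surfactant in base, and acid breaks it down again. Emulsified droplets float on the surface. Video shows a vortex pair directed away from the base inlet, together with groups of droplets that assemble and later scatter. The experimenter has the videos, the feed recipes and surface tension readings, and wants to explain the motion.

**Question 1. Does flow away from the surfactant source show that the surfactant drives it?**

No. The feeds can generate paired vortices on their own. Begin by estimating three speeds from depth h, width L, viscosity μ and feed rate Q. Pumping gives Q/(hL), typically micrometres per second. Buoyancy gives Δρgh³/(48μL), which can approach a millimetre per second before dilution. A tension difference gives Δγh/(4μL), but readings from separate solutions provide only an upper bound on Δγ.

Do not reject buoyancy because the surface moves away from the denser feed. The opposite prediction assumes a single overturning cell, which may not describe a drained well receiving two dense streams.

**Question 2. Which runs reveal what the surfactant does?**

Most importantly, retain both feeds and leave out one precursor, then the other, holding depth and rate constant. Anything present in both runs does not require the product. Next, swap the inlets to see whether the pattern follows the solutions. Finally, replace each feed with water, then both. Water may give lobes of its own, and it removes chemistry and density contrast simultaneously.

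Give every run two scores. Measure circulation by particle image velocimetry averaged over roughly two minutes, and measure clustering by recording where droplets assemble and scatter. Persistent vortices with lost clustering mean that the feeds suffice for circulation while the surfactant is needed for grouping. Check speeds too, since it may still strengthen the flow.

**Question 3. If the vortices persist, has buoyancy been demonstrated?**

It is plausible but unproven, because neutralisation heat, salt gradients and emulsifier all remain. Bring both feeds and the bath to equal density, or reverse the contrast, with an additive of little surface activity. Buoyant flow should weaken or reverse. The concern is smaller with dilute or density-matched feeds and much thinner films, and a brief surge after one dose of base can be truly surfactant-driven.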